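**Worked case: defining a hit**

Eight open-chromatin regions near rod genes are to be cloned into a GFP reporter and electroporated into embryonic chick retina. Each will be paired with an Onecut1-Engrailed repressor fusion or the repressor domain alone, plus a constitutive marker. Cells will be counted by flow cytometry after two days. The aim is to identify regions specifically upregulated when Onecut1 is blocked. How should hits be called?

The question asks for a selective effect from an intervention that can change a cell's whole course of development. Such interventions may shift many measurements in the same direction. Testing against no change then establishes that a measurement moved, but not that it moved more than others would.

In this system, the fusion can raise enhancers from unrelated cell types about two- to fourfold above the repressor-only control. Nonspecific activation and increased differentiation are possible explanations. Accepting every significant rise would therefore inflate the hit list. An enhancerless reporter measures leakiness, but is too nearly silent to measure this background reliably.

Include at least one working enhancer from an unrelated retinal cell type, such as bipolar cells. It should share the backbone, be countable at harvest, and not be specifically controlled by Onecut1. Test every reporter with both effectors, using about four biological replicates in each of two experiments.

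For each reporter, calculate F, the mean percentage of marked cells expressing GFP with the fusion, divided by that with the repressor alone. Then calculate S = F(candidate) / F(reference). A hit must rise significantly and have S clearly above 1 in both experiments, for example with its multiplicity-adjusted confidence interval entirely above 1.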